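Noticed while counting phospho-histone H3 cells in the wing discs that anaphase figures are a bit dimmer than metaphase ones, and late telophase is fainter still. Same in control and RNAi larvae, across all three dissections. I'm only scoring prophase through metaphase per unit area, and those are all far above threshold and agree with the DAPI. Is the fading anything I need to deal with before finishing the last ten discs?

No, the fading is normal, and you can finish the last ten discs as you are. Histone H3 Ser10 phosphorylation peaks around metaphase and is removed by PP1 as cells pass through anaphase and telophase, so progressively dimmer late figures are just what a working stain should show. Seeing the same pattern in both genotypes and all three dissections fits that.

It doesn't affect your count either, because the stages you score are well above threshold and confirmed by DAPI. Keep the same threshold, imaging settings and metaphase cutoff for the remaining discs, and state in the methods that you counted prophase through metaphase figures per unit area.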